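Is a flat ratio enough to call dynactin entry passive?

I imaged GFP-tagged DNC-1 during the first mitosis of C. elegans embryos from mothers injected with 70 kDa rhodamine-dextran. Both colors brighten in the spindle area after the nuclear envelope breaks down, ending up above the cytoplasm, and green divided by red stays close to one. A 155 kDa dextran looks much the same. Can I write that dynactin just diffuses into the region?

No, because your denominator is enriched too. Dextran accumulates in the worm spindle region, so dividing by it can cancel real dynactin enrichment. Different sizes accumulate at nearly the same time, which makes your second dextran little reassurance.

Repeat with a nonreactive red polyethylene glycol (PEG) that intact pronuclei exclude, trying 20–40 kDa first. Image at least three hours after gonad injection. PEG should not accumulate, but support for that is limited, so test it alone. Its spindle-to-cytoplasm ratio should level off near one, like free GFP in other embryos. If it clearly exceeds one, replace the dye or polymer.

Next, align your movies on PEG entry and mask the centrosomes. In each channel, divide the spindle mean by the embryo mean before pronuclear growth to get N. Once PEG is steady, take E = N_DNC-1/N_PEG. This correction has not been formally validated, so publish N as well and expect the two to be close. Values above one support enrichment beyond diffusion, though they do not demonstrate specific binding.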